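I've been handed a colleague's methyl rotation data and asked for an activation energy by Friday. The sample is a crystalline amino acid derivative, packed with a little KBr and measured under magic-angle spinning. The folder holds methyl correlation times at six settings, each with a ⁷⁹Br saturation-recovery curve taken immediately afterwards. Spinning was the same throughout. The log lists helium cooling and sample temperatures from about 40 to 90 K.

The barrier comes from a slope, so I first need to decide whether bromine T1 gives me a sound temperature axis.

Near room temperature I would hesitate. There it changes only about 0.5% per kelvin, and frictional heating can carry the sample past the calibration's upper end. It can differ from the bromine shift reading by around 10 K and overstate a span by half, even while following the set points. Labs don't all find that, so in that regime I'd check by measuring both and adding methanol.

But these runs lie between 40 and 90 K, well inside the calibrated range of roughly 20–296 K. T1 changes by nearly 3% per kelvin at my warm end and faster at the cold end, so a 2% error costs less than a kelvin. It is usually the better KBr thermometer down here, and methanol would be frozen anyway. I'll use T1 in the ordinary way.

1. I'll confirm from the log that the temperature had settled before each measurement.

2. I'll fit each recovery to M(t) = M∞ − A exp(−t/T1). I expect T1 near 0.9 s at 90 K and 9.5 s at 40 K, so I'll make sure the delays reach the plateau.

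3. I'll solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶ numerically, with T1 in seconds and T in kelvin, and carry each fit's uncertainty into T.

4. I'll plot the logarithm of the correlation time against 1/T and multiply the slope by R to get the activation energy.

5. I'll inspect the residuals. Methyl tunnelling can flatten the cold end, so I'll quote an apparent barrier for the linear region only.

6. I'll state that temperatures came from the ⁷⁹Br T1 of KBr packed with the sample, and give the spinning rate.

Everything I need is already in the folder, so I can start fitting today.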